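To count DNA breaks in fixed cells, an enzyme is used to attach fluorescent nucleotides to each broken end. Recipes rich in natural nucleotides miss breaks, probably because the enzyme adds those much faster and leaves some tails dark.

Drug export through the transporter OCT1 can also fall when a second substrate is supplied. The newcomer possibly builds up inside the cell and obstructs the exit route. In each case, a legitimate substrate seems to take machinery away from the one being watched.

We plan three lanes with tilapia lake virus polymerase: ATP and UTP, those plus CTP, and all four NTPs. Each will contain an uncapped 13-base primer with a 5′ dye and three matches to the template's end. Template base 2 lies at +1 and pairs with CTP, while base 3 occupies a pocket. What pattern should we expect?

Successive lanes add substrates without adding sites, which can squeeze out the poorest fit. Here the primer resembles the fluorescent nucleotide or exported drug. Unable to seat its third match, it probably loses +1 to CTP. Expect a faint band followed by two lanes without product, wrongly suggesting a bad CTP stock. No detectable unprimed RNA replaces it.

1. Set the overlap by the template's seating, even at the cost of stability. Use two matches, ending opposite +1.
2. Run both primers through all three mixes. The two-match product should survive throughout.
3. Reject any primer that works only without CTP.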